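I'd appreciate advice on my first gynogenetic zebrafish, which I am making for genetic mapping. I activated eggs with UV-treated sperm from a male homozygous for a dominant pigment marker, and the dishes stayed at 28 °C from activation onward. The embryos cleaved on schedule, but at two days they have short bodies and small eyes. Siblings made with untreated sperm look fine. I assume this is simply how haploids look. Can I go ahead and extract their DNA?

Your dishes never left 28 °C, and that settles the main concern. When embryos are heated to double their genomes, deformities can reflect the stage heated, and one should aim for the short interval between pronuclear fusion and first prophase, at around 18 minutes. Yours received no heat, so there is no shock timing to correct. Short bodies and small eyes are typical of haploids, as you assumed. Check that the paternal marker is absent, confirm 25 chromosomes in a few spreads if you wish, and extract the DNA as planned.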